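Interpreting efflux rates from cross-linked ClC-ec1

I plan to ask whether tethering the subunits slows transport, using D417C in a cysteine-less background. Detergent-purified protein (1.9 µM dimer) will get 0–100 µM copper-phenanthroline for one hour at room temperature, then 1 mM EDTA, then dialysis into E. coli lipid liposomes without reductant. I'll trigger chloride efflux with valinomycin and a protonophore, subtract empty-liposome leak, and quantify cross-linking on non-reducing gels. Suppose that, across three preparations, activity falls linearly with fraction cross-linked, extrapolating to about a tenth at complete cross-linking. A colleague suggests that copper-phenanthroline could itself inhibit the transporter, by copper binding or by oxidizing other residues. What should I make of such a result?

For copper binding to explain the loss, the metal would have to remain on the protein during the assay. EDTA is in at least tenfold excess over copper, and dialysis then removes the chelated metal and phenanthroline, so that is unlikely.

Oxidative damage would survive dialysis, but the most susceptible residues, the native cysteines, are absent. Copper-phenanthroline oxidizes thiols far more readily than other side chains, and with no added reductant and only about 4 µM protein thiol, there is little to drive radical production. Such damage would also have to track disulfide formation across the whole titration in all three preparations. A straight line is instead just what a mixture of fully active dimers and slow, cross-linked dimers predicts. Treating the cysteine-less parent would give a direct check, and I would expect it to stay active.

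You should read the result as inhibition by the D417C disulfide, with cross-linked dimers transporting chloride at roughly a tenth of the uncross-linked rate.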